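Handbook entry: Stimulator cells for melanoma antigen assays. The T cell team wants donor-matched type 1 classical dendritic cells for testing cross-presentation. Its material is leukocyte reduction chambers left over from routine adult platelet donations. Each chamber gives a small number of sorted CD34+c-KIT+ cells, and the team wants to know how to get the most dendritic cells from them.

1. Seed irradiated human marrow mesenchymal stromal cells and OP9-hDLL1 at 3:1, totaling 3,000 per well. Platelet donors' progenitors are non-mobilized and can grow poorly on OP9/OP9-hDLL1.
2. Add 1,000 progenitors the following day. Omit pre-expansion, because cytokines alone may achieve nothing.
3. Culture for 14 to 21 days with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. This allows around 100-fold growth, some ten times that on OP9/OP9-hDLL1, with a richer type 1 fraction.
4. Include OP9/OP9-hDLL1 wells initially. Findings differ among labs, so confirm the benefit yourself.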